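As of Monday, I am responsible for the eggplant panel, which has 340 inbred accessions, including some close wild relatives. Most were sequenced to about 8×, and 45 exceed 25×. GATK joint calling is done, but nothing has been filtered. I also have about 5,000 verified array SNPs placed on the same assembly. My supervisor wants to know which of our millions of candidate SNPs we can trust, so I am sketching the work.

A marker can be truly polymorphic and still be badly measured by our reads. Variant quality score recalibration (VQSR) learns from our annotations, so mismapped or strand-biased markers would teach it to accept errors. Worse, a 99.9% tranche must keep nearly every truth site, however poor. A bad minority of markers can therefore admit many doubtful SNPs, and adding good training sites won't lift that constraint.

1. I'll extract the array positions from our raw VCF with their annotations intact.
2. I'll delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3, plotting the distributions to confirm the cutoffs suit us and counting what is left. This is the step that matters most.
3. The survivors go to VariantRecalibrator as both training and truth. The prior is Q = −10 log10(1 − p), or about 13 for 95% confidence.
4. The input remains the raw callset. I'll start with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
5. I'll apply the model at 99.9% sensitivity.

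The case for this procedure is narrow and indirect, so I want my own check. I'll also run plain hard filtering and VQSR with the untouched list, then set aside SNPs common to all three, since they would hide any differences. From the 45 deep accessions, I'll build a benchmark of hard-filtered SNPs with no missing calls, a minor allele count of at least two and heterozygosity of at most 20%.

Each method's remaining SNPs should recover the benchmark's principal component clusters and approach its linkage disequilibrium decay. Smeared clusters or faster decay would send me to a stricter tranche, though I must remember that a hard-filtered benchmark isn't ground truth. If the panel proves extremely divergent, or too few markers survive to fit a model, ordinary hard filtering is a reasonable fallback.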